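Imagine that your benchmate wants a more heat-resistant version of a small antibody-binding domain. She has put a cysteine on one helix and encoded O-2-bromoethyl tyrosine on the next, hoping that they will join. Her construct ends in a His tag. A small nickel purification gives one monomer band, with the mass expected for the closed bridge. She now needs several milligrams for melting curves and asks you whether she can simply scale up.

Yes, she can. You would start tag-free, use ion exchange and then incubate at pH 8.5 if she were using chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. With those residues, His tagging and nickel purification can produce oligomers that disguise a good site. But look at what she encoded. Bromoethyl tyrosine is less reactive and is known to work with His tags, and her own sample is monomeric. So she should keep the tag, which also excludes truncated chains, run the larger nickel column, and compare melting curves with the unstapled parent.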